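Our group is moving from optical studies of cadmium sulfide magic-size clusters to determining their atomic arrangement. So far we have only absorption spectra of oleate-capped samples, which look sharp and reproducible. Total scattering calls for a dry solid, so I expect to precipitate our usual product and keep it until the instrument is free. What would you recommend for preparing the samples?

Build the clusters from cadmium phenylacetate at the outset. With oleate, purification itself may create quantum dots, whose longer-range order contaminates the scattering however clean the original solution looked. Not every lab finds this, so compare an aliquot's spectra before and after isolation. The peak should stay put, with no added absorption to its red side.

Then dry quickly and measure soon, managing temperature at every stage. Cooling favors the 311 nm isomer and warming favors the 322 nm isomer, even in solids. Confirm by absorption afterward which one you measured.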